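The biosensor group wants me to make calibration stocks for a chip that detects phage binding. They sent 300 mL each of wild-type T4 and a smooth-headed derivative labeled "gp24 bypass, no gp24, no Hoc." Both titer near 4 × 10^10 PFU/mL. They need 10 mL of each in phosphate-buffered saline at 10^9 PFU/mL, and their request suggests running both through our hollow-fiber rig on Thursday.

The derivative is missing gp24 and Hoc together. I would normally think little of losing Hoc, since it hardly affects heat or pH tolerance, but this combination can lose infectivity during hollow-fiber processing. If I assumed wild-type recovery, I could hand over a standard with far fewer infectious particles than its label claims.

Do they even need concentration? They want 10^10 PFU in total, and 2 mL of lysate holds eight times that. I can afford some dilution, so I'll use size exclusion. I'll equilibrate Sepharose 4B in their saline, load a small portion, run it by gravity and collect the void-volume peak. More material just means more runs. I'll keep the pool cool and near neutral pH, titer it, and dilute to the target.

If they later want stronger stocks, I'll grow a richer lysate first. Precipitation or gentle centrifugal concentration would need testing on an aliquot, because I can't assume either is harmless.

Should they need the rig for bigger batches, I'll hold back most of the lysate and pilot the derivative next to wild type, using production pressure, flow and pass count. An unpumped portion will sit in saline for the same time. That day I'll plate replicates of this control, the feed, the exchanged material, the concentrate, the permeate and a rinse. At each stage I'll divide titer times volume coming out by titer times volume going in, since shrinking volume can disguise a loss.

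Counts in the permeate would mean leakage, and counts in the rinse would mean holdup. A falling control would point to saline or temperature. Any further loss confined to the derivative would suggest mechanical damage.

Little is known here, including whether lower shear or magnesium helps. I'll scale up only after repeated pilots give enough, and I'll retiter before calibration.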